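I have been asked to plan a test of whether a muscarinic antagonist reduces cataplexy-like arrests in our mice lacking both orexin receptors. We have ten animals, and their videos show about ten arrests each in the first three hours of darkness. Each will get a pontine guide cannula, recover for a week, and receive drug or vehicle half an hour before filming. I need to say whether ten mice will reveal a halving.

Arrests can nearly vanish after pontine cannulation and a recent vehicle infusion, although intraperitoneal saline leaves them near baseline. I should therefore budget for a 95% loss, turning my ten arrests into 0.5, with most control sessions empty. That could reveal a large increase, but detecting a halving would take roughly a hundred mice. The evidence is thin, so I will record pilots before surgery, after recovery and after vehicle. If counts collapse, I must raise them before testing the antagonist. Habituation and remote infusion are untested possibilities.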